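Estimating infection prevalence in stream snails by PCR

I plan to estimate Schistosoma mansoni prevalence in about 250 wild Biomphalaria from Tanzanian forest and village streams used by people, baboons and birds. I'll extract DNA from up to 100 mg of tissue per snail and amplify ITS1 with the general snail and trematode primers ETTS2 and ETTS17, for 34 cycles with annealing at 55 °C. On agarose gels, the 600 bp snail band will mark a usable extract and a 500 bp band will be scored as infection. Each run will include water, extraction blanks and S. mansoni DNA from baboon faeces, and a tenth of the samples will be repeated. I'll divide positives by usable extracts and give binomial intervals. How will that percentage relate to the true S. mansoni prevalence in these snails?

The main question is what else could produce your 500 bp band. These primers bind conserved ribosomal sequences, so their specificity for S. mansoni rests entirely on product length. Wild Biomphalaria host many other trematodes, including echinostomes, strigeids and amphistomes, and streams visited by birds and mammals offer plenty of sources. Some will give clearly different products, but others can differ by only a few tens of bases, which an ordinary agarose gel will not reliably distinguish. Related schistosomes such as S. rodhaini would be inseparable too.

These infections need not be common to matter. As an illustration, if 10% of snails carried S. mansoni and another 10% carried a fluke giving a similar band, you would double the estimate. Other trematodes collectively often rival or outnumber S. mansoni in snails, and PCR also detects immature infections and encysted metacercariae, so an error of that size is realistic. Your controls would all look fine: the blanks test contamination, the positive control shows that S. mansoni amplifies, and repeats would reproduce the same misidentification.

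In the other direction, abundant snail DNA could outcompete a very light infection, or the tissue sample could miss it. That will lose some early infections, but established sporocysts supply plenty of multicopy template, so I would not expect those losses to offset the extra positives.

Your percentage will most likely overestimate S. mansoni prevalence, possibly severalfold, because it measures snails carrying any trematode with a product near 500 bp. Binomial intervals will not cover that bias, and it could differ between forest and village streams. Keep the gel as a screen, then sequence the 500 bp bands or retest every positive with a validated species-specific assay, using a marker such as cox1 where related schistosomes need separating. Calculate prevalence from confirmed positives over usable extracts.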